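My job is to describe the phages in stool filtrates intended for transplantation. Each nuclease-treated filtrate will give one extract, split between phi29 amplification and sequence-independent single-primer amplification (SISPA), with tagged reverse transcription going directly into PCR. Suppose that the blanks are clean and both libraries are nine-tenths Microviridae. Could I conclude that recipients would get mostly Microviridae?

Most people would ask about reagent contamination, but clean blanks would answer that. I'm more concerned that both measurements need a primer to reach exposed bases. When two probes recognise their target alike, one fault can mislead both. A channel with a damaged calcium-binding site can ignore both calcium and its chemical cousin strontium, and seem absent, although cadmium still opens it.

SISPA may be my strontium. Phi29 favours these small single-stranded genomes, and reverse transcriptase probably reaches them more easily than closed duplexes. I could overstate their share of the dose.

So no. Direct SISPA recovers single-stranded DNA without a second-strand reaction, and Microviridae can dominate it just as heavily, leaving the artifact question open. Other labs' experience varies, so I need to check ours. I'll reserve unamplified extract and quantify the main Microviridae and double-stranded phages by qPCR before reporting anything beyond read shares.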